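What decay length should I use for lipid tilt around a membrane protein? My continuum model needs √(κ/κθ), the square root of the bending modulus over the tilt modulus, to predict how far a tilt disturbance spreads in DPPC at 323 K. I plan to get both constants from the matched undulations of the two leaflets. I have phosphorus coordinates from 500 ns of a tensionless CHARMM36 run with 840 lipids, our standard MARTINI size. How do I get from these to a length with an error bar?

Use about 1.4 nm as a placeholder, based on the expected CHARMM36 values of κ ≈ 26 kT and κθ ≈ 60 mN/m. Measuring it by your route will take a bigger simulation.

Tilt raises the scaled undulation spectrum at higher wavevectors, while loss of coupling between leaflets lowers it. You must therefore fit the decoupling wavevector qd too, or its effect ends up in κθ and your length. It is about 0.82 nm⁻¹ in CHARMM36 DPPC, compared with 1.1 in MARTINI, so your standard box no longer covers enough of the coupled range.

First, count what you have. With N lipids of area a = 0.63 nm², the side is L = √(Na/2), and integer pairs give q = (2π/L)√(i² + j²). Only 0.39 and 0.55 nm⁻¹ fall under the cutoff of 0.9qd. Three parameters call for four or more magnitudes, and continuing the trajectory creates no new ones.

Second, simulate 1,800 lipids or more. Allow at least a microsecond if you hope to approach 5% in κ.

Third, obtain area-normalized Fourier amplitudes of both phosphorus surfaces and average over frames to get C(q) = Re⟨h₊(q)h₋(q)*⟩.

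Fourth, adjust κ, κθ and qd together in L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴]. Recalculate the cutoff and refit, widening the box if fewer than four magnitudes qualify. Do make this check, since the size guidance comes from just one lipid and force field.

Fifth, convert units and take √(κ/κθ). Here kT is 4.46 pN·nm, and 1 mN/m equals 1 pN/nm.

Finally, recompute the length using different wavevectors of equal magnitude and different fitting ranges, and carry that spread into your protein model. The trade-off between κθ and qd may dominate it. Don't borrow MARTINI's tilt modulus to steady the fit, because it is about double and would shorten your length by roughly 30%.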